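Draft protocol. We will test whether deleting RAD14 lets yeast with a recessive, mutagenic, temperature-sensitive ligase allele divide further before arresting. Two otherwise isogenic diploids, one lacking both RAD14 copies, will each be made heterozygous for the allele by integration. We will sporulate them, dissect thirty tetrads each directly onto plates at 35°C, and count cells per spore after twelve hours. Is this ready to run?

Comments. Strain background is the customary objection, but these diploids are isogenic.

The design resembles those in which a sickly mutant is grown up and then tested. There, variants that escape the sickness can take over, and a ligase mutant may regain its protein, probably through a suppressor, making a deletion look beneficial. That requires generations in which escape pays. Here a working ligase gene covers the recessive allele until sporulation, and each spore is scored where it lands. No ligase-deficient population is propagated beforehand, so the plan can go ahead.

1. Dissect both diploids on the same batch of medium.
2. Identify tetrads with two growing and two heat-sensitive spores.
3. Count the cells produced by each sensitive spore at twelve hours, and compare the distributions between diploids.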